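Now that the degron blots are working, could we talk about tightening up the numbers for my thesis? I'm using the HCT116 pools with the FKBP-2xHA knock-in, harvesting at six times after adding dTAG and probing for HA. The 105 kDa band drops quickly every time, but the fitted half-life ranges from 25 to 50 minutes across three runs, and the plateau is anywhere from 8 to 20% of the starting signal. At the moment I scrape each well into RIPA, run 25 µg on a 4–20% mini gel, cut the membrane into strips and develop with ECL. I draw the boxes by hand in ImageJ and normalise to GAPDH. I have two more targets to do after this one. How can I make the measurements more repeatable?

The biggest gain will probably come from making detection linear, because ECL and saturated GAPDH can distort both half-life and plateau. Switch to fluorescent secondaries and normalise to a total protein stain imaged before cutting. Include your time-zero lysate at 100, 50, 25, 12.5 and 6.25% on each gel, diluted in parental lysate, plus parental alone to define background. If you must use ECL, use a camera and unsaturated exposures.

Next, tighten the harvest, since a few minutes matter here. Stagger dTAG additions from one prewarmed mix so all wells finish together, rinse with ice-cold PBS and lyse directly in hot SDS buffer. Try 0, 10, 20, 30, 45, 60, 120 and 240 minutes, plus a DMSO control. Keep confluence and passage consistent, as pools drift.

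Use identical boxes and one background rule in ImageJ. Fit each run to an exponential decay with a plateau, then report the mean and SD of three or four independent half-lives. The late points matter because a poorly defined plateau shifts the fitted half-life. If the plateau still varies, HA staining will reveal any non-degrading cells, in which case use clones.

Before starting the next two targets, run one set of lysates on two gels. Disagreement points to the blotting, while agreement puts the remaining variation in the cells or harvest.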